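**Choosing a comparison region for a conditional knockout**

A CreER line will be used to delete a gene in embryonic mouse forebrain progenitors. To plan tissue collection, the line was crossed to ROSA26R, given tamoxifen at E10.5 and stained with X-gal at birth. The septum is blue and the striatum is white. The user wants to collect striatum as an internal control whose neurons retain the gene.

Calling the striatum untouched could put lineage-derived neurons in your control. First check Cre efficiency and tamoxifen timing in the progenitors, since ROSA26R marks most adult forebrain neurons given suitable drivers. Labs disagree about its completeness: qualitative evidence suggests unexplained gaps in Fgf8-CreER and Fgf17-CreER lineages, even before birth. Test your line by crossing it separately to Tau-lox-STOP-lox-mGFP-IRES-nLacZ, which reports neurons but not progenitors. Match dosing, age and section levels. Striatal label unique to Tau points to a ROSA26R false negative, so choose another control. Confirm the gene is intact in whichever region you use.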